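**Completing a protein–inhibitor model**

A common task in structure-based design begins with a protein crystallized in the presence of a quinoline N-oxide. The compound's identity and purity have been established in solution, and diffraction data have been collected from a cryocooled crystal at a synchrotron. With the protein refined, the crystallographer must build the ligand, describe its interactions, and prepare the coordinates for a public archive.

Ordinarily, connectivity is copied from the synthesized compound, but this assumes it survived the experiment. The oxygen can migrate from nitrogen to carbon, probably forming the 2-quinolone. Irradiation is the suspected cause, although evidence is limited. Calculate an omit map without ligand or site waters, establish the ring's orientation, and find which atom bears the oxygen. If migration seems possible, refine both isomers identically under separate restraints and compare local difference peaks. Deposit the species observed, reporting also the compound added. Where density cannot decide, retain the N-oxide and state the uncertainty.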